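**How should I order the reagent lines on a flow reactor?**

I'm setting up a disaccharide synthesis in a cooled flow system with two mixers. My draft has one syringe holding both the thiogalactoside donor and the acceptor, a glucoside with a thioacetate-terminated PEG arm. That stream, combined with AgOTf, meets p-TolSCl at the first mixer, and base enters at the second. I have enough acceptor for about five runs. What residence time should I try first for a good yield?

**Best answer**

Move the acceptor to the second mixer before you spend any on residence times. Its PEG arm ends in a thioester, and sharing a syringe with the donor exposes it to fresh promoter, just as premixing in a flask would. The promoter probably attacks that sulfur too, so you may collect very little disaccharide at any flow rate. Changing to NIS/TfOH carries the same risk.

Feed only donor, AgOTf (3 equivalents) and p-TolSCl (1.0) into the first stage at −78 °C. Calibrate the pumps, since excess p-TolSCl will travel downstream. Adjust this stage until quenched samples show no starting donor. Then introduce acceptor (0.9) at the second mixer, let the stream warm to −20 °C, and collect into diisopropylethylamine. Silver chloride precipitates, so your channels must tolerate solids.

In batch, using up the promoter first can recover yields of roughly 70%. Support for that is limited and may not transfer exactly to your reactor, so verify the mass and surviving thioacetate on your first run. If the activated donor cannot survive the transfer, consider an imidate.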